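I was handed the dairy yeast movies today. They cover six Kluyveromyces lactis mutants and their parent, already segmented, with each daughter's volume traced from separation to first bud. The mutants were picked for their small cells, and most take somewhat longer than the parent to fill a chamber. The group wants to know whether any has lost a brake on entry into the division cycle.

Smallness won't settle this, because log volume gain is growth rate times G1 duration. In Saccharomyces cerevisiae, equally sized newborns keep nearly the same timing under moderate slowing and simply bud smaller. I can't assume that for this species, so I'll first film the parent on carbon sources spanning the mutants' growth rates. If its curves of duration against birth size overlap, I'll average the mutant-minus-parent differences in median G1 minutes across birth-size bins and look for negative scores. If they separate, I'll need a parent control growing at each mutant's rate.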